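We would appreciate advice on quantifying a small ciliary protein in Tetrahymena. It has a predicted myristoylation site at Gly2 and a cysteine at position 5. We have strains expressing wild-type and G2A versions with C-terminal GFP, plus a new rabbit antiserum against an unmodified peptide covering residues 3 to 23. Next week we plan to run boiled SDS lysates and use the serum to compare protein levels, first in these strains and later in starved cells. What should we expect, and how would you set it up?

Measure protein levels with anti-GFP until you have shown that the serum recognizes the myristoylated form. With the serum, the wild-type band may be much weaker than G2A, or absent, at equal abundance. A neighboring myristate can defeat a polyclonal peptide serum despite boiling in SDS, even though Gly2 lies outside the immunogen. The evidence is slim and the mechanism unproven, so test your own serum as follows.

1. Purify both proteins through GFP to serve as standards, with G2A as the unmodified control.
2. Confirm modification independently. Myristate adds 210 Da to the intact mass calculated for the unmodified sequence without its initiator methionine. Tritiated myristate labeling also works, but does not show that modification is complete.
3. Blot serial dilutions of both standards with the serum and anti-GFP. Strong GFP signal with weak serum signal indicates masking rather than poor loading or transfer.
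4. Mutate Cys5, both alone and together with G2A, and repeat. Losing Gly2 usually abolishes nearby palmitoylation too. Comparing the cysteine mutant with the double mutant tests myristate without palmitate, while comparing G2A with the double mutant reveals whether the cysteine substitution itself harms binding.
5. Within the linear range, divide serum signal by GFP signal and normalize to the G2A standard. Call this r for fully myristoylated protein and R for each sample.
6. If r is near one, use the serum for total protein. If r is near zero, the serum reports unmyristoylated protein, and totals must come from GFP.
7. When r is well below one, estimate the unmodified fraction as (R − r)/(1 − r). This assumes that signals add linearly, so check it against known mixtures.

In starved cells, never interpret an empty serum lane as myristoylation unless GFP shows that the protein is present.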